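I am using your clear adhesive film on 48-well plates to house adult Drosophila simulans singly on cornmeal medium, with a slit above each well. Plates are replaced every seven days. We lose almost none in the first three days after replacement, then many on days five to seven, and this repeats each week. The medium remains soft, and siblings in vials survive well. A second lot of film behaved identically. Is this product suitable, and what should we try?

The film may well be suitable, but probably not for seven days between changes in this setup. Replace plates every two to three days first. Losses that reset with each fresh plate suggest something building up in the wells, and the second lot makes a film defect unlikely.

The likeliest cause is condensation. Moisture from the food collects as droplets that can trap flies, and larger wells are unlikely to help. Tolerance varies among D. melanogaster strains, so confirm the cause and interval in your simulans.

Slits can also close up and trap moisture, encouraging a sticky microbial layer on the food. Fermentation may add carbon dioxide. Try replacing each slit with three or four pinholes about 0.4 mm wide. Let the medium cool and surface-dry before sealing, keep plate temperature even, omit live yeast, and include about 0.2% methylparaben and 0.3% propionic acid. If these are mated females, larvae churning the food would give the same timing, and earlier changes should resolve that too.

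Examine the wells on day five for droplets, wet or stuck flies, slime or larvae. Also look for flies caught on the adhesive, which would call for a film with adhesive-free areas over the wells.

To confirm, compare slits changed weekly, pinholes changed weekly and slits changed Monday, Wednesday and Friday, using two plates each alongside vials. Run the full assay length, since older flies may be more vulnerable. If pinholes prevent the losses, you can keep your weekly schedule. If only earlier changes help, use them for all groups. Should neither work, use a clamped fine-mesh lid or individual plugged vials.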